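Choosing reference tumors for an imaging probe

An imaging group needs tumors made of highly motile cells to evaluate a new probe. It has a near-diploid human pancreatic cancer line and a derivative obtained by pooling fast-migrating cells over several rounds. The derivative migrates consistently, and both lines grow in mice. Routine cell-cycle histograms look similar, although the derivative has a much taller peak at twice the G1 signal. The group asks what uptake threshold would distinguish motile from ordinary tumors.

The taller peak deserves attention, because it may contain near-tetraploid G1 cells lying on top of parental-like G2/M cells. The derivative would then be a mixture, however consistent its migration. Its parental-like component could supply almost all of each tumor, and a threshold fitted to the injection labels would rest on misclassified specimens. The reference tumors must therefore be validated first.

Begin by defining a heritable marker. Repeat DNA-content flow cytometry on both lines with doublets excluded, looking for a further G2/M peak at twice the suspect signal. Sort the distinct peaks and obtain separate copy-number profiles, which a bulk sample would blur. Where no natural difference emerges, characterized clones can be barcoded.

Next, record the proportions in the batch being injected. Identify each population by its DNA index, the ratio of its G1 position to that of diploid human lymphocytes. Shifts within the coefficient of variation, typically 2–4%, should not be interpreted.

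After imaging, take unfixed samples of every tumor and any recurrence or accessible metastasis, and freeze part for DNA. Release nuclei from the rest by mincing in 0.1 M citric acid with 0.5% Tween-20, then filter through 50 µm mesh and stain with DAPI.

The decisive calculation is each population's share of human tumor nuclei, set against its starting share. Mouse stromal nuclei fall below the lymphocyte peak and stay out of the denominator. Because tetraploid cells can lose chromosomes, confirm each assignment with a population-specific copy-number change.

Relate uptake only to the populations actually present. If the enriched cells were displaced, postpone setting a threshold, isolate them, remeasure migration and implant them alone. Enrichment only suggests that they are the motile cells, and displacement in one host does not establish that motility or tetraploidy hinders tumor formation.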